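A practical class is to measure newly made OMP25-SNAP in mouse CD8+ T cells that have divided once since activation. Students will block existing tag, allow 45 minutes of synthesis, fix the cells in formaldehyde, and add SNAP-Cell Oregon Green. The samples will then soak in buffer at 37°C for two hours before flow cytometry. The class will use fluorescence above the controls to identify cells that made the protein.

Living cells can degrade labeled protein while excess dye washes out. In once-divided, activated mouse CD8+ T cells, two warm hours allow autophagy to erase new mitochondrial label from a subset, which is why live samples are read promptly.

Here, fixation comes before the dye. Fixed cells cannot carry out autophagy, so the soak removes unbound dye without giving turnover any further time to act. The class should complete the warm washout as planned and compare the samples with tag-negative and freshly blocked controls fixed in the same way.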